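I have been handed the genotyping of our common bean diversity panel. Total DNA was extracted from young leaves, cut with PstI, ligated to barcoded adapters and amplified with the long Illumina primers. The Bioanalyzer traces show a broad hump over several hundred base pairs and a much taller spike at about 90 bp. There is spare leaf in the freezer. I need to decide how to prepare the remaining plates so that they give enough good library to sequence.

My reflex is to call that spike primer dimer, but its length cannot tell me what made it. In bean PstI libraries, a dominant 90 bp product most likely comes from mitochondrial DNA. Leaf extracts contain many copies of that genome, and the long primers apparently anneal partially to it. The product would need no ligated adapters, so it can be shorter than any proper library molecule. Cleanup alone comes too late, because the product has already competed with my library during PCR.

I will first take water, lambda DNA and bean total, nuclear, chloroplast and mitochondrial DNA through the existing protocol. A spike from water or lambda implicates reagents. A spike from only total and mitochondrial DNA implicates mitochondria, in which case I will make three changes.

1. I will remove most of the template by resuspending frozen, ground young leaf in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. The detergent opens the organelles. After 10 minutes at 200 g, I will discard the supernatant and extract the nuclear pellet.

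2. I will discourage partial matches with two-step PCR, provided my primers can anneal at 72°C. The program is 95°C for 2 minutes, about 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, then 72°C for 5 minutes. I want enough cycles for yield without a drift toward small fragments.

3. I will gel-select the pool at about 200 to 500 bp, but only after checking that the spike has shrunk and the hump remains. Selection would hide a failed fix.

Mispriming is still an inference, since I have no product sequence, and I do not know how much detergent or hotter annealing achieves alone. I will use both. If I see a peak at 125 to 130 bp, I will suspect real adapter dimer.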